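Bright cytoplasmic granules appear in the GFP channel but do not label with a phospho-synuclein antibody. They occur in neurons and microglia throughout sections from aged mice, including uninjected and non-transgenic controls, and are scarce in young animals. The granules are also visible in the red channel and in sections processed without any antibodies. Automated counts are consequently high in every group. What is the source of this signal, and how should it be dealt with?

This is almost certainly lipofuscin, the autofluorescent material that accumulates in lysosomes of ageing neurons and microglia. Its broad emission explains the signal in both channels, and its presence in non-transgenic and unstained tissue rules out the reporter and antibodies.

The simplest remedy is a quencher applied after immunostaining. Use TrueBlack at 1x in 70% ethanol for about 30 seconds, rinse in PBS and mount in aqueous medium, avoiding detergent afterwards. Thick sections may need longer. Sudan Black B, at 0.1% in 70% ethanol for 10 to 20 minutes, is cheaper but adds red and far-red background. If ethanol dims the GFP too much, try TrueBlack Plus in PBS, or 1 to 5 mM copper sulphate in 50 mM ammonium acetate at pH 5 for 10 to 60 minutes. Sodium borohydride does little for lipofuscin.

Any quencher can weaken real signal, so first compare treated and untreated adjacent sections from an aged non-transgenic mouse and a known positive. An anti-GFP antibody can restore lost sensitivity. Another option is to photobleach sections under a bright white LED in the cold for a day or so before staining, again detecting GFP by antibody.

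Existing images can often be rescued. If the red channel contains no specific label, use it to flag granules and exclude objects with a high red-to-green ratio, setting the cutoff on aged non-transgenic tissue. Ratios are safer than discarding every overlap, because true inclusions can lie beside lipofuscin. Also score phospho-synuclein, ideally in far-red, where lipofuscin is weaker though still detectable. If you are counting cell death in seeded synuclein-GFP mice, confirm phospho-negative candidates with anti-GFP rather than discarding them, since a few real inclusions can lack the label, often in dying cells. In future experiments, leave one channel empty to flag lipofuscin, or use spectral unmixing with an unstained aged section as the reference.

Avoid simply subtracting the control count, since lipofuscin varies between animals and can increase with pathology. Process all groups identically, and accept the method once aged negative controls score near zero while known inclusions are still detected.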